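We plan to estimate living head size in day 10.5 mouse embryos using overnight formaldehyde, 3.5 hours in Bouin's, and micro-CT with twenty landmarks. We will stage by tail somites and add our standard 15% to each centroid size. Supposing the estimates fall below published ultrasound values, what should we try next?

Look first at the chemistry between the animal and the measurement. Preservation can shrink or erase soft structures so consistently that nothing seems wrong. Certain fly nerve terminals lose their fine protrusions on fixation while their outline looks intact. Here Bouin's is the suspect, and too small an allowance would make normal embryos seem stunted.

Your schedule can cost 26–27% of linear size, well beyond the usual 10–20%. Replace the 15% addition with division by 0.735, taking no cube root. Experience varies among labs, so verify the factor by photographing the same embryos, submerged and identically positioned, before and after processing.

For new litters, try 4% formaldehyde with 5% glutaraldehyde overnight. Such mixtures lose only about 2–8%, but compare shape separately, since scanning in air can distort a head that keeps its size.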